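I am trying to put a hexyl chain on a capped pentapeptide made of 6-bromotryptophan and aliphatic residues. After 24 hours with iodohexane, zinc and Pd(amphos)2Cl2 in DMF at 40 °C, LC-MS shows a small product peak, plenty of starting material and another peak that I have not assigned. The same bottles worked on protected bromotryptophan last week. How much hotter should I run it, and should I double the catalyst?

The usual response to a stalled coupling is more heat and more catalyst, but neither is dependable when the substrate is barely dissolved. That is likely for so hydrophobic a peptide in DMF. Check whether your unassigned peak lies 78 Da below the bromine-79 starting mass, since debromination often accompanies poor solubility.

Stay at 40 °C and 10 mol% catalyst, and replace two fifths of the DMF with anhydrous DMSO. Confirm that the peptide dissolves at your reaction concentration. The coupling tolerates DMSO, although replacing all the DMF tends to cost yield. A blend with one quarter DMSO may also serve. Neither proportion is well established across peptides, so run a small vial of each.

Degas the peptide solution and add it last, under argon, to the catalyst, 4.4 equivalents of activated, redried zinc, solvent and four equivalents of iodohexane. Stir vigorously for 24–48 hours. At 220 nm, aim for at least 80% product and less than 10% debrominated peptide. If you are far off, recheck dissolution and water exclusion.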